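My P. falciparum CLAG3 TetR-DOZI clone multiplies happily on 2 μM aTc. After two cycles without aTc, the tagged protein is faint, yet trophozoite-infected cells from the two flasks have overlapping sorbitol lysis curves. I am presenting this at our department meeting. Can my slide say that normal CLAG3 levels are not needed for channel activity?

Not yet, because both flasks may have reduced permeability. Tagging or incomplete rescue by aTc can impair a clone that grows well, and comparing its two arms cancels that defect. Run the unmodified parent alongside it, stage-matched, with and without aTc. Calculate P = 1/lysis half-time, then divide each arm's P by the parent's under the same treatment, with confidence intervals. If both fall short, say that the clone is already impaired and further depletion had no detectable effect. Your proposed claim needs the depleted cells to match the parent.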